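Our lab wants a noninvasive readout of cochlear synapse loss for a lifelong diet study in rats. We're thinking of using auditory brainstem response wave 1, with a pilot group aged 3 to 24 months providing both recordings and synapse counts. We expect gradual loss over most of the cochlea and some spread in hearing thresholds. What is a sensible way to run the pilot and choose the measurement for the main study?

Standard practice is to read wave 1 at 80 dB SPL alone, but then you can't tell whether a softer sound would predict better. For broad loss in mixed-age CBA/CaJ mice at 16 and 32 kHz, 60 dB does. Whether your rats share that advantage is something the pilot should check.

Get each ear's threshold, then collect responses at 60, 70 and 80 dB SPL. Tone pips of 5 ms and 512 artifact-free repetitions are reasonable starting settings. Predict the histological counts from each level separately, holding out whole rats for cross-validation. Run that comparison twice, adding age and threshold as covariates the second time.

Two wins for 60 dB mean that it holds synapse information those covariates don't supply. An advantage that disappears on adjustment leaves you with a useful predictor of unsettled specificity, because correcting for age strips out some true synapse differences too. If the diet groups will be compared at a single age, check the ranking within that age as well.

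Take 60 dB into the main study if it wins in the animals that match your design, and stay with 80 if it never comes out ahead.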